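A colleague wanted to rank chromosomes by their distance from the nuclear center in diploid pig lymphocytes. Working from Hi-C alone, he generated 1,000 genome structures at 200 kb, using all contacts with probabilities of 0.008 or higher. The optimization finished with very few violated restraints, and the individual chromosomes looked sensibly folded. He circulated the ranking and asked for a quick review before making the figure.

This ranking could put well-folded chromosomes at the wrong depths. Interchromosomal contacts below 0.008 are so plentiful that their combined pull positions whole territories. His violation score cannot reveal their absence, because it covers only the restraints he supplied.

He should extend the interchromosomal cutoff to about 0.002, setting the intrachromosomal cutoff separately. That retains contacts expected in just two of his 1,000 structures. They should enter in descending stages, with contact assignment and coordinate optimization alternating to convergence each time.

He should then compare radial profiles and A/B segregation over the last stages and between independent runs. If changing the cutoff moves them more than rerunning does, the ranking still depends on that setting.

Support for 0.002 comes only from idealized fibroblast simulations, leaving lower values and ligation noise unexplored. Chromosome painting in his lymphocytes would provide an independent check. If his library is poor in interchromosomal contacts, he should add lamin DamID and FISH restraints where obtainable, reserving other measurements for validation. The figure should wait for the rebuild.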